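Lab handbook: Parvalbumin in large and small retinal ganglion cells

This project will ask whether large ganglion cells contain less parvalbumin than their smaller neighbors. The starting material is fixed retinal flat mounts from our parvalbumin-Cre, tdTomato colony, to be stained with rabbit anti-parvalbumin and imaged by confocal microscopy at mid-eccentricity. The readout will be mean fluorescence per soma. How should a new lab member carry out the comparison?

In this tissue, large ganglion cells can look dim with a rabbit parvalbumin stain and bright with a chicken one, although both label the same cells. One stain therefore cannot establish the ranking.

1. Co-stain with a second, independent parvalbumin antibody. This is the essential step, because it shows whether your answer depends on the stain.
2. Use reporter-free retina and well-separated fluorophores to remove tdTomato signal and limit crosstalk. Avoid saturation, which hides differences.
3. Swap the fluorophores in another piece to separate reagent effects from detection effects.
4. Outline somata with an independent marker, such as RBPMS, so that parvalbumin brightness does not determine the outlines.
5. Measure both stains in the same cells. For each, calculate (large-cell mean − background) / (small-cell mean − background), which lets you compare stains of different overall strength.
6. Trace any mismatch. If it follows the fluorophore, examine detection. If it follows the antibody, titrate both and use each alone to exclude concentration effects and competition.

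Report an expression difference when the ratios agree on it. Otherwise, report labeling intensity and name the antibody and detection setup.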